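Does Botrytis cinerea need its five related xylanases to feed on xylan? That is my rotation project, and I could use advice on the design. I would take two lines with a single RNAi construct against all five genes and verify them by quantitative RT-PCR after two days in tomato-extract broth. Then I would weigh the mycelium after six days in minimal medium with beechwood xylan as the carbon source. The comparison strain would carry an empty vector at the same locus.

Measure all five transcripts in the xylan cultures on day six, when you weigh them. In B. cinerea, a construct that silences five xylanase genes in tomato extract leaves two near wild-type levels on xylan. Your broth test could thus pass lines that still express xylanases during the growth assay.

Grow both lines and the control in each medium, with at least three biological replicates, adding a day-two xylan sample. Place primers outside the silencing fragments. Take each target's quantification cycle minus the mean for stable reference genes, and subtract the control's value for that medium and day. With this ΔΔCq and efficiencies near 100%, expression relative to the control is 2^(−ΔΔCq). Read each gene individually. If all are low, assay enzyme activity and require both lines to agree on growth.

"Does anybody actually understand why the medium matters?"

The explanation is unsettled. Growth conditions shape the pattern, but culture age might contribute, and relatives might compensate for one another. Sampling on xylan at weighing time covers each possibility. If any gene escapes, draw no conclusion about the family's necessity, try a new fragment or a deletion, and test all five again.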